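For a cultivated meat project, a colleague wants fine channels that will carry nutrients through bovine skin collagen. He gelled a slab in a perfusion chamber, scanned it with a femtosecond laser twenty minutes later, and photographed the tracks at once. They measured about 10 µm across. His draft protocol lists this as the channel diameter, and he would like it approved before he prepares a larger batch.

Laser cavitation leaves a lasting channel only where the gel can keep its shape after the bubble has gone. Collagen that set twenty minutes ago may well close up again, so his 10 µm probably describes temporary pockets of gas. I would hold off approval and add about 24 hours of hydrated ageing between gelation and scanning.

That interval has only qualitative support, in rat-tail collagen at 4 mg/ml, and bovine material may differ. He should therefore cast slabs in chambers primed with aminosilane followed by glutaraldehyde, and hold them for, say, 0, 12, 24 and 48 hours. He should establish a cavitating dose in a day-old slab, then write matching tracks at the same depth in each. When no bubbles remain, which can take two hours, he should size the lumens by confocal reflectance and perfuse 0.5 µm fluorescent beads through the cell-free slabs.

The protocol should specify the earliest age that reliably gives open, bead-carrying channels, with the dose recalibrated and the diameter measured at that age.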